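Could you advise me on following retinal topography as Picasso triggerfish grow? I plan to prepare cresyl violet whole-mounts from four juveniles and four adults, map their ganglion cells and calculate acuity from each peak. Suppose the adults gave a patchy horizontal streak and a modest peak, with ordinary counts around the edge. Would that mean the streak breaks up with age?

Such maps come from counting visible cells, and triggerfish mounts can be too pale in places for reliable counts. The likeliest reason for that pallor is vitreous, which can cling along the central meridian. Patchiness itself could reflect those remnants, a grid that misses the peak, undercounted crowded cells or real anatomy. Normal edges cannot settle it.

Before counting, compare staining in the streak and peak with the periphery. Treat pale areas as missing, and first try another retina with the vitreous removed more thoroughly. Compare ages only on evenly stained, finely sampled mounts.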